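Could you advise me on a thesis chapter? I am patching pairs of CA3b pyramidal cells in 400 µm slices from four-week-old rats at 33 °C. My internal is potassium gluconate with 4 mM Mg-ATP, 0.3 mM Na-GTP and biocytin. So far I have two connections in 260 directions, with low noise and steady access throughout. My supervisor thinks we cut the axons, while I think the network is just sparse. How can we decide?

The ATP and GTP in your pipettes raise a third possibility. Solution spilled during approach may suppress transmission before you break in, leaving a flawless recording of a silenced connection. More pairs with the same internal cannot settle this.

First, interleave your current solution with one lacking both nucleotides, in separate slices matched for age, temperature, subregion and spacing. Keep pressure low, avoid repeated approaches and track rundown. Allow roughly 500 directions per solution to distinguish 1% from 4%. Calculate connections over tested directions for each, then their ratio, with intervals accounting for clustering by rat. A clear rise without nucleotides points to masking.

Next, trace your biocytin fills. Frequent axon-to-dendrite contacts in unresponsive pairs would weigh against severed axons, though a contact need not be a synapse. If available, voltage imaging provides a check without pipettes.

The effect's size is uncertain and its mechanism unproven, so do not multiply your count by a correction. For now, write "detection rate", state the internal, and leave sparseness undecided.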